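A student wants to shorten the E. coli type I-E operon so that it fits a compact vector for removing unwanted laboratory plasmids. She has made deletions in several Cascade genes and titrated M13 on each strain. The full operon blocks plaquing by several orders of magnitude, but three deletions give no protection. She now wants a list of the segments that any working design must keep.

Test the three deletions by plasmid transformation before declaring any segment necessary.

Question 1. Why are her phage titres insufficient?

Answer. A weakened complex can exclude plasmids yet leave plaquing unchanged, even when its parent acts far more strongly against phage. Successive infection cycles presumably mask partial defence. The evidence is narrow, so she should check this with a known weakened control.

Question 2. What should she measure?

Answer. She should induce the cas genes and guide before making cells competent, including full-operon and no-spacer strains. Separate aliquots receive about 10 ng of empty vector, target plasmid with a functional PAM, or a seed-mismatched escape plasmid. For at least three independent batches, she calculates I = log10(empty / target) from colonies per microgram and subtracts the no-spacer value.

Question 3. Which segments go on her list?

Answer. A segment qualifies if its deletion gives a confidence interval that includes zero and excludes about 0.5, a provisional margin. Reproducible target loss with normal escape-plasmid transformation shows that interference survives without that segment. Ambiguous deletions need repeating.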